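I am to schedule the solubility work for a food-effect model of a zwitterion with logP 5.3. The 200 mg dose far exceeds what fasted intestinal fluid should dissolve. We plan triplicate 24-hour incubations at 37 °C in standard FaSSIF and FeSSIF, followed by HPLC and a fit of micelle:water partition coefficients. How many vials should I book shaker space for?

The count depends on whether two media are enough. I would be measuring constants in simplified fluids and applying them to a richer one. A partition coefficient describes the receiving phase as much as the solute, so leaving out an ingredient can change it, and more replicates will only make the wrong value more precise.

My receiving phase is the micelle, and these media lack the gut's fatty acids. I would have guessed that extra lipid dissolves more drug, but oleic acid can roughly halve a lipophilic zwitterion's fasted solubility. With cholesterol, it can lower fed solubility near pH 5 and raise it at pH 6–7. Altered micelle charge is one unproven explanation. The evidence covers a single compound, but if mine is similar, I would overpredict fasted exposure and understate the food effect.

So I need each medium with and without supplements. The fasted version gets 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, and the fed version gets 6.5 and 0.72 mg/mL. Two fasted media at pH 6.5 and two fed media at pH 5, 6.5 and 7 make eight conditions. I will book 24 vials, plus three bile-free blanks, record final pH, and fit the standard and supplemented pairs separately.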